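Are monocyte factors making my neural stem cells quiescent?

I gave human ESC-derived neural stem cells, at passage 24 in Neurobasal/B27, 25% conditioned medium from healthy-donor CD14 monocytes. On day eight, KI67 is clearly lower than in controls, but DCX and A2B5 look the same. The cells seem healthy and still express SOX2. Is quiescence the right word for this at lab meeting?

First repeat the assay in KnockOut DMEM/F-12 with 2% B27, using cells below passage 10. Neurobasal/B27 can hide differentiation while proliferation still falls, and by passage 24 the glial response may be gone, whatever SOX2 shows. Run Neurobasal/B27 alongside with the same conditioned batch, matched cell-free controls and a known differentiation inducer. The evidence comes from just one line, so this checks yours. Consider quiescence only if the markers stay flat across media where the inducer works. Meanwhile, present the result as specific to your medium and passage, and possibly masked.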